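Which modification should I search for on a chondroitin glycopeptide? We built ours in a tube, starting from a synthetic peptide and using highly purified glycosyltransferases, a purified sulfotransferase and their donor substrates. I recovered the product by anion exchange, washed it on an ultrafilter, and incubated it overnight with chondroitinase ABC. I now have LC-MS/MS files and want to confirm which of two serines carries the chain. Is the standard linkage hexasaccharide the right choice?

Best answer: Yes. Longer remnants become a concern when the starting material is conditioned medium, because nucleic acids released by cells follow the glycosaminoglycans through anion exchange and can inhibit chondroitinase ABC. Your glycopeptide was assembled from purified components, so it has no such load of DNA or RNA, and a nuclease step would gain you nothing. Search for the unsaturated hexasaccharide as a variable addition of 993.2809 Da on serine, allowing 79.9568 Da per sulfate. Then assign the site from modified peptide fragments that distinguish the two serines.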